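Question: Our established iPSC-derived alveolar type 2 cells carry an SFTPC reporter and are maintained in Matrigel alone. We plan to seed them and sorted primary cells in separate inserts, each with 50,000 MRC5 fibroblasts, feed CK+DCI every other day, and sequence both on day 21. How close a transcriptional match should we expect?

Best answer: Both populations get the same neighbours and the same clock, despite their different origins. Whenever candidates have different preferred conditions, a single choice underrates the one further from its preference. Even two diluents for platelet tests can apparently swap rank depending on how long the blood has rested, though the reason is unknown.

Your conditions are those the primary cells need, so expect a poorer match than your line can achieve. Specifically, MRC5 lowers SFTPC in derived cells within a week and sends a subset into a KRT17-positive transitional state, though the evidence comes from one line. Derived cells also reach confluence about three times sooner, and KRT17 rises as they sit.

Benchmark them without fibroblasts. Keep the primary cocultures on their 21-day schedule, then plate derived cells seven days before capture, at 10,000 per insert in 100 µL of 1:1 Matrigel and medium. Aim for similar confluence on capture day. Check that they remain about 95% reporter-positive or better, but don't sort on the reporter, which would conceal drift.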